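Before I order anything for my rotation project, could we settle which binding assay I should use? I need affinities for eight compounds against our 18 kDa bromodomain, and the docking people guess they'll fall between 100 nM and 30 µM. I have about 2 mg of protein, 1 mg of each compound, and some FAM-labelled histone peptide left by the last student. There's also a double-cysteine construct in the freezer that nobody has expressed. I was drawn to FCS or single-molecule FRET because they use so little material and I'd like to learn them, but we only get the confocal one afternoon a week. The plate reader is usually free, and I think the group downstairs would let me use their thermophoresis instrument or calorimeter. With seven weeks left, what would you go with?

I'd use competition fluorescence anisotropy on the plate reader. It suits your affinity range, needs no protein labelling and should fit comfortably into seven weeks. FCS would be slow on one afternoon a week, and the FRET construct might not report binding at all.

First check that the peptide is acetylated at a site your bromodomain recognises, then:

- Titrate protein up to about 100 µM against 10 to 20 nM peptide. Use 20 µL wells in black, nonbinding 384-well plates, with 25 mM HEPES pH 7.5, 150 mM NaCl and 0.01% Tween 20.
- Fix the protein near the peptide's Kd and run twelve threefold compound dilutions from 200 µM, keeping DMSO constant and ideally at or below 0.5%, since it binds bromodomains.
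- Include a known inhibitor and compound-only wells, and fit an exact competition model.

Your 2 mg is about 110 nmol, and a full plate at 5 µM uses 38 nmol, so measure the peptide's Kd before ordering much. Histone peptides often bind weakly. Above roughly 5 to 10 µM, I'd buy a tighter fluorescent tracer or switch to thermophoresis with labelled protein, which uses very little.

Micromolar protein will also blur the ranking of your tightest compounds, so reserve 0.5 mg for calorimetry on the best two, starting with 20 µM protein and 200 µM compound in matched buffer.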